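A marmoset's sperm can fluoresce although PCR finds no fluorescent transgene in them. Littermates exchange blood stem cells before birth, and immune cells from a transgenic sibling possibly deposit the protein. The evidence is thin, but a breeder trusting the glow could choose a non-carrier.

In plant roots, a red reporter meant to stay inside the cell that makes it can partly remain free and pass into neighbours. The resulting halo resembles weak gene activity. In both cases, fluorescence persists apart from the thing it supposedly marks.

**Exercise**

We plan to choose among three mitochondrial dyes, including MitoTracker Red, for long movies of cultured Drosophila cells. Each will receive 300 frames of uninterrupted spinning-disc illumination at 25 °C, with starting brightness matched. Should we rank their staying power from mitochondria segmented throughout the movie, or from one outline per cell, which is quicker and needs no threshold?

**Solution**

An outline treats all enclosed light as evidence of the target, although a fluorophore shines on after changing address. Mitochondria correspond to the expressing root cells, and their surroundings to the halo. Counting both could make the leakiest dye win.

MitoTracker Red can pass from illuminated mitochondria into the endoplasmic reticulum (ER), sustaining or even raising whole-cell intensity. In fly cells on this microscope, that is a suspicion to test.

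Choose segmentation, recalculating the threshold for every frame by one rule, and plot the whole-cell curve alongside. Record the background-corrected ratio of outside to inside signal and, where resolution allows, mitochondrial swelling. If the ratio climbs or the curves part, check line profiles against an ER marker. Rank the dyes by frames to 20% mitochondrial loss and by final retention.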